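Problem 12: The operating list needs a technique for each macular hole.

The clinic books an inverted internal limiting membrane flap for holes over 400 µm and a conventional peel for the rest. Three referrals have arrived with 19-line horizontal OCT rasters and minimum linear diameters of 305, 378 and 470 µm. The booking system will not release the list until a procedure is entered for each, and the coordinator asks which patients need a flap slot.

Macular holes are often oval, and only about a quarter are widest near the horizontal. Because minimum linear diameter means the narrowest gap within the widest meridian, a standard raster tends to read about 50 µm low. Copying the referral values could therefore put the 378 µm hole in the wrong slot.

If the patient can be rescanned, proceed as follows.

1. Center about 24 radial sections manually on the hole, giving the other eye a fixation target. Repeat decentered scans, which can exaggerate ovality.
2. Switch to the 1:1 µm display and find the meridian with the widest opening.
3. Measure the narrowest gap there, parallel to the pigment epithelium, avoiding any operculum. Use this value without adjustment.
4. Divide the gap in the perpendicular section by it. A ratio near one means that the hole is round and direction matters little.

If rescanning must wait, add 45 to 50 µm to estimate each radial value, unless the hole is known to be round. Send the surgeon the raw reading, scan mode and probable group together.

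| Horizontal raster | Rough radial equivalent | Probable group | Provisional slot |
|---|---|---|---|
| 305 µm | 350 to 355 µm | Medium | Peel |
| 378 µm | 423 to 428 µm | Large | Flap |
| 470 µm | 515 to 520 µm | Large | Flap |

Individual eyes scatter around these estimates by roughly 60 µm, so rescan the middle patient first. Neither a second reader nor extra horizontal lines will recover a missed long axis.

Ask whether the clinic's rule specifies horizontal readings, as much of the work behind current guidelines used them. If it does, book from the raw values. Radial sizing has not been shown to predict surgical results better, and the allowance has limited support, so check it against the mean radial-minus-horizontal difference in your own patients.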